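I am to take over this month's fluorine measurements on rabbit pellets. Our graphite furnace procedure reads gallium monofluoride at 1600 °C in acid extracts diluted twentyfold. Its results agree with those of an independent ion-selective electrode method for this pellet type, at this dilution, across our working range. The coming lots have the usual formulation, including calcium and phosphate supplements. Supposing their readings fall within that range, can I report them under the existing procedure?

The main thing is to match these samples to what the procedure has been verified for. The feed type is the same, the dilution is still twentyfold, and I will be reporting within the range where it agrees with the electrode method.

Without that agreement, I would choose about 1300 °C. Vaporizing at 1600 °C adds no sensitivity, and in simple solutions with 0.1 mg/L fluoride it lets 200 mg/L calcium pull recovery down by around a fifth. It also increases the high bias from phosphate. That would matter if I were writing a new program, or turning up the heat just because a feed contained a lot of minerals.

Here, though, accuracy has been verified independently in the very material I will be measuring, with its calcium and phosphate present. That tells me more about these pellets than the behavior of simple solutions does. Changing the temperature would only take me outside the verified conditions.

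I will keep 1600 °C, run the normal controls and report the lots as usual.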